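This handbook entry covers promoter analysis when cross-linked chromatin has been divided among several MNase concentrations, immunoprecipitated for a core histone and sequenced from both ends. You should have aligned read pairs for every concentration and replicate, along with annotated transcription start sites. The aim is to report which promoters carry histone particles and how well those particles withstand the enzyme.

Build the analysis on the shortest fragments of the mildest digest. Fragile nucleosomes have already been cut below full length there, so standard profiles make their promoters appear vacant.

1. **Retain short inserts.** Override software defaults that remove them, because they carry the evidence.

2. **Separate the sizes.** Make a sub-nucleosomal set (under 140 bp) and a mononucleosomal set (140–200 bp) per digest. Confirm on a histogram that the division lies just beneath the main peak. Combined, intact particles would drown the scarce short pieces.

3. **Normalize after separating.** Merge concordant replicates within each concentration, then calculate CPM = local count × 1,000,000 / total for that size set in that digest. This puts a minor class on a comparable scale. Relative scores need no spike-in.

4. **Verify coverage.** Multiply fragment count by the repeat length, about 170 bp, and divide by mappable genome size. Aim above 240 overall and 1.3 for the mildest sub-nucleosomal set, since shallow data lose real positions.

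5. **Call positions.** Take candidates from the mildest sub-nucleosomal set and ordinary nucleosomes from all mononucleosomal sets combined.

6. **Filter.** Drop candidates with under five fragments. Retain those clear of ordinary nucleosomes, or with a normalized sub-nucleosomal to mononucleosomal ratio of at least four in the mildest digest. This removes debris from merely accessible nucleosomes.

7. **Measure loss.** Fit log2(sub-nucleosomal CPM + p) against log2(concentration), where p is the median of sample medians. Subtract a LOESS fit of slope on GC content (span 0.1), because MNase favors AT-rich DNA.

8. **Classify.** Draw score against rank, each scaled to a range of one. Fragile positions run from the lowest score until the smoothed gradient first falls below one. Flag promoters with one within 200 bp upstream of the start site.

9. **Inspect.** Mild-digest short fragments should peak in the mononucleosomal trough, whereas heavy-digest ones should follow the regular array. Report relative instability only, since these averages do not give absolute occupancy.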